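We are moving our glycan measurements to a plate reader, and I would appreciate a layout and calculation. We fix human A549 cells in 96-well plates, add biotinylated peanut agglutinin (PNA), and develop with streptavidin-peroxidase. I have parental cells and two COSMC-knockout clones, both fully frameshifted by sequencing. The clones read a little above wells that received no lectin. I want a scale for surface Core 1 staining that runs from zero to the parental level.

Most people would first set the COSMC clones to zero, but that could subtract real Core 1. COSMC2, a homolog previously taken for a pseudogene, appears to give the synthase C1GALT1 a little chaperone support when COSMC is gone. I would proceed as follows.

1. Make and verify a C1GALT1 knockout in your A549 cells. This matters most, because its signal shows PNA binding unrelated to Core 1 and defines your zero.

2. Plate it beside the parent and both clones at matched cell numbers. Treat all with neuraminidase, since sialic acid can conceal Core 1.

3. Include no-lectin and galactose-competition wells. Competition demonstrates carbohydrate dependence without identifying the glycan. Stain parallel wells with Vicia villosa agglutinin for Tn, which confirms truncation but cannot prove it complete.

4. Develop all wells equally, long enough to resolve weak signals while keeping the parent within the linear range. If you cannot do both, use flow cytometry.

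5. Calculate (clone − C1GALT1 knockout) / (parent − C1GALT1 knockout). Call this relative PNA binding, as it does not give the fraction of glycans extended.

6. Examine individual cells by microscopy or flow, because a well reports only an average. Rare cells of parental brightness suggest a mixed culture. General dim staining fits compensation or cross-reactivity, which the synthase knockout helps you separate.

7. If an excess remains, knock out COSMC2 in the clones, choosing guides and genotyping primers that distinguish it from COSMC. Loss of the excess implicates COSMC2. Expressing it in the resulting PNA-negative cells should bring back some staining.

This compensation is supported only by lectin staining in a few lines and may not occur in A549. Until you have the controls, describe Core 1 in your clones as strongly reduced, with a possible COSMC2-supported remainder.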